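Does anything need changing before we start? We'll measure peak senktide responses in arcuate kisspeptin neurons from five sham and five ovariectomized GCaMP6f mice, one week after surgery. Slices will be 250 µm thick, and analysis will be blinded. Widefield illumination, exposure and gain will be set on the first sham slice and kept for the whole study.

Best answer: You're letting a control specimen define the scale for everything else. That works only if treated specimens fit on it, and a treatment that changes a cell's resting state can change its indicator's output before any stimulus arrives.

Your sham slice will need plenty of light. Under that light, ovariectomized responses may be cut off at the top, so an enhanced response could look unchanged or weaker.

These neurons can rest several times brighter after gonadectomy, despite apparently similar GCaMP6f levels and no extra baseline events. Why is still uncertain. Try your maximum senktide dose on both groups first. If they can't share a setting, keep exposure and gain fixed, lower the illumination for ovariectomized slices until baselines match, and record the power. Treat ΔF/F0 amplitudes cautiously, since a higher baseline shrinks the same rise, and inspect raw peak frames for saturated cells.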